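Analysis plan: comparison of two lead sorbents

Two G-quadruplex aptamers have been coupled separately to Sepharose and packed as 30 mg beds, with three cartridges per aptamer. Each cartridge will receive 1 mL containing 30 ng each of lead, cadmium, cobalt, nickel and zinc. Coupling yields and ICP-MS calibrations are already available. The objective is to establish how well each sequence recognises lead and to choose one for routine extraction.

Conditioning, loading and a 5 mL wash will all use 5 mM MgCl₂ (pH 6.0, 4 °C), because low-salt media would let sequence-independent metal binding flatter both sorbents. EDTA elution will follow at room temperature. Poly-T cartridges will be run concurrently.

Each metal's percentage in flow-through, wash and eluate will be calculated as 100 × concentration × fraction volume / mass loaded. Recognition will be inferred where eluted lead approaches 80%, against around 10% for poly-T, with competitors below 15%. Substantially higher control retention will prompt longer washing or a revised medium before any ranking.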